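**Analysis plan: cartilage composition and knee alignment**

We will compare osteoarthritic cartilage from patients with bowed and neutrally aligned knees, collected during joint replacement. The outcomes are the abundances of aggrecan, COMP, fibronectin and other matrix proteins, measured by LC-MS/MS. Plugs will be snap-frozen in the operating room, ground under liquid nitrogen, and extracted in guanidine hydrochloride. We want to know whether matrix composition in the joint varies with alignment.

Samples will be processed unfixed. Prior fixation is warranted when chondrocytes are isolated overnight in collagenase to study their proteins, because living cells change expression during that incubation. Our plugs pass directly from freezing to grinding and extraction, leaving no opportunity for such a response.

We will therefore normalize and log-transform protein intensities, compare alignment groups with adjustment for age and sex, and control the false discovery rate at 5%. Each patient will count as one replicate. Differences will be reported as differences in the tissue's extractable matrix proteins.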